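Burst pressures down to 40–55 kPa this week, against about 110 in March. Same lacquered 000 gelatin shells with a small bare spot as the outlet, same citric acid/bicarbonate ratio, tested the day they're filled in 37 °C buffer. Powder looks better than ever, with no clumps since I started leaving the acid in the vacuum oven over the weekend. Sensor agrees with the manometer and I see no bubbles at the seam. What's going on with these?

My best bet is the weekend drying. Little water gets through the lacquer, so the reaction relies partly on the acid's own moisture, including the crystal water if yours was monohydrate. The bare spot probably weakens as it soaks, so slower gas generation means it opens later, at lower pressure.

Compare your traces with March's and look at where the shells fail. In order of likelihood:

1. Later bursts at the spot point to a slow charge. Go back to the March acid preparation, sieve out the clumps and blend just before filling. For a few days' storage, leave the acid undried, and fill and seal in foil at 15 to 19% relative humidity. If you must dry it, try grinding it finer to recover speed, or protect the spot with an enteric coat and let pressure build for 30 minutes in simulated gastric fluid before moving to pH 6.8 buffer. That may also need a more permeable coating beside the powder.

2. Similar or earlier bursts at the spot suggest a weaker outlet. Check its diameter, the shell lot and the lacquer's age and cure, and mask the spot with a punched tape dot.

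3. Cracks elsewhere suggest dry, brittle gelatin, especially if the shells share a desiccator with the acid. Condition the empties for two days at 40 to 50% relative humidity.

Run five capsules each with dried and undried acid from one lacquering batch, recording burst time and pressure. Match particle size and moles (1.00 g anhydrous equals 1.09 g monohydrate). If undried acid restores 110 kPa, you have your answer. If both stay low, pressurise empty shells by syringe after a fixed soak, comparing your current ones against fresh shells and lacquer.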